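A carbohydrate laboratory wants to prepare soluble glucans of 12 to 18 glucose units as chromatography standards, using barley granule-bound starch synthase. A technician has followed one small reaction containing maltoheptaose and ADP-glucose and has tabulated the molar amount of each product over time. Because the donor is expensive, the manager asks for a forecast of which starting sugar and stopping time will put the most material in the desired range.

Most people would fit one rate and one probability of continued elongation to the maltoheptaose table, then apply them to every chain. That forecast is unreliable because both quantities can change with degree of polymerization (DP). This enzyme appears to release short chains after each addition, lets DP7 build up, and seems modestly processive from about DP8, where it works around three times faster. A fit to DP7 blends the two regimes, so establish each before predicting yield.

1. Measure initial rates on every available length by coupled ADP detection. Use the same subsaturating acceptor molarity throughout to obtain relative rates, k(n).
2. Set up one pilot with maltotriose and another with an acceptor at or above the rate jump, such as DP8. Give each 5 mM acceptor and 7.5 mM ADP-glucose.
3. Sample from a few percent conversion onward. Exclude samples taken after donor depletion, when the reverse reaction can reshuffle lengths.
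4. Calculate the molar concentrations expected from single additions with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Keep k constant past the longest measured chain, then repeat with higher and lower values.
5. Overlay each pilot on its simulation at equal glucose incorporation. Look for an unexplained long tail while the starting sugar still exceeds its first product.
6. For the long acceptor, extrapolate the fraction of products with multiple additions to zero conversion. A positive intercept supports processivity.

Where the simulation fits, sum its DP12 to DP18 concentrations to forecast yield. Where processivity is supported, expect a broader spread with more unused starter, and choose the sugar and stopping time from pilot profiles, supplying more donor if the chains remain too short. The DP8 boundary is inferred from one enzyme's products, so repeat the pilots if you change enzymes or add amylopectin.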